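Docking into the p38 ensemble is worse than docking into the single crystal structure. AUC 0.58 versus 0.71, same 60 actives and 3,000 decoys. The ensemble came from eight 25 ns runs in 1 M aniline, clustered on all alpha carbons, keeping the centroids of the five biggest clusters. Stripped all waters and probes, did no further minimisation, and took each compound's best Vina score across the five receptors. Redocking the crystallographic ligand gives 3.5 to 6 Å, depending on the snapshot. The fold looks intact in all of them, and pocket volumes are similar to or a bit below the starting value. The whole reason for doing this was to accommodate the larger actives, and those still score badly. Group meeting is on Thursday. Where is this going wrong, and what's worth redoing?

Most likely your five receptors don't include an open pocket. Clustering on all alpha carbons follows lobe and loop motion, and the biggest clusters favour common states, consistent with your volumes. Unrelaxed side chains probably worsen redocking, while taking the best score gives decoys five chances.

Before Thursday, I'd reuse the trajectories:

- Measure pocket volume across all frames with probes stripped. If larger, aniline-filled pockets appear, selection was the problem. If none do, it was sampling.
- Recluster the open frames on binding-site heavy atoms and keep five to ten, including rare states.
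- Minimise with aniline still bound and the backbone restrained, so the pocket cannot collapse. Then strip, align and check that the docking box fits your largest actives.
- Dock the crystal ligand and a few large actives first. Keep receptors giving about 2 to 2.5 Å redocking or credible poses for the large compounds.
- Rescreen with the crystal structure included, normalising scores per receptor. Report large actives separately, excluding those used for selection, with bootstrap intervals.

Check whether the large actives are type II inhibitors. They need DFG-out, which 25 ns runs are unlikely to reach from DFG-in. In that case, or if no frames open, add experimental structures such as 1KV2, the BIRB 796 complex. That is probably your quickest improvement for the meeting.

If nothing opened, also look for persistent aniline clusters, since aromatic probes can stack at 1 M, leaving fewer free to enter the pocket. If you find them, dilute later runs or add ring-centre dummy atoms that repel only each other.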